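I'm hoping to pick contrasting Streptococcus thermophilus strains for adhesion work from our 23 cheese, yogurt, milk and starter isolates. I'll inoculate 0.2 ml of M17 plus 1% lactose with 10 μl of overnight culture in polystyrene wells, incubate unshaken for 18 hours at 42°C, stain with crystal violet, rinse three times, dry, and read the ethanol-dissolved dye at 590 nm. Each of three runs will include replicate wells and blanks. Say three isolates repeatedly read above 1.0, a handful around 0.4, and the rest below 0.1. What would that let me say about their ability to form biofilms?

I picture a cell leaving its acidic overnight culture for fresh lactose medium at a comfortable 42°C. Diluted about twentyfold, it needs only four or five doublings to regain full density. Could slow growth make it look like a poor biofilm former? Even at a sluggish two hours per doubling, it finishes well within 18 hours. Explaining readings below 0.1 against readings above 1.0 would take roughly a tenfold deficit in final biomass, which is unlikely here and would be obvious from turbidity before staining.

The cell then spends hours settled in acidified medium before meeting the dye and three rinses. If it is only resting on the plastic, it mostly washes away. If it is anchored, it stays and contributes stain whether or not it is still alive, which suits a measurement of attached biomass.

With low blanks, I'd call the three isolates strong biofilm formers, the handful moderate, and the majority weak or non-forming on polystyrene in lactose M17 under these conditions. I'd take the three high strains and a few well-grown low ones as my contrasting set, leaving their behaviour on steel or in milk for the adhesion work to establish.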